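Dear student,

An HIV antibody's inhibition curve can flatten at 35%, however much is added. A rule demanding 50% records that virus as resistant, although the antibody plainly acts on it, and so understates how many strains it recognises.

Similarly, Thetis cells in mouse lymph nodes are counted by requiring the protein RORγt. One subset makes so little that many members go uncounted. Both rules mistake a common property for a necessary one.

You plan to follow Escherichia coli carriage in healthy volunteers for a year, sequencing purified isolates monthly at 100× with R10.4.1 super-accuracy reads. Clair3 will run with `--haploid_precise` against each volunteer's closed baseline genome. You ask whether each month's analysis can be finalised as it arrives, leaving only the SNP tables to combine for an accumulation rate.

Those tables have an entry requirement too, a homozygous label. Mutations denied it are your partly inhibited viruses and dim cells. Consistent losses would lower the rate, and intermittent ones would mimic reversions.

Clair3's option silently removes some well-supported SNPs mislabelled heterozygous, and we don't know why they are mislabelled. Unlike the antibody threshold, this rule can't simply be loosened, because admitting every heterozygous call makes matters worse. Keep your alignments, run PACU as well each month, and retain uniquely mapped repeats of normal depth. Then schedule a final recount, in every isolate, of all sites from either caller, assigning N without a clear majority on both strands. Book Illumina validation early, and leave time to check doubtful groupings against polished assemblies.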